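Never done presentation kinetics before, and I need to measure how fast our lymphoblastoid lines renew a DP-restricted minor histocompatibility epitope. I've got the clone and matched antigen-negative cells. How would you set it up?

I'd acid-strip the cells and time the epitope's return. Class II resists brief washes, so use 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. This can clear DR and DQ epitopes but is unproven for DP, so first check for near-background recognition, good viability and presentation of added peptide.

Neutralise with excess medium, wash and reculture for 0, 8, 24, 48 and 72 hours, staggering the starts. Fix together in 1% paraformaldehyde for ten minutes to stop renewal, quench with glycine and wash well.

Incubate 100,000 targets with 2,000 T cells overnight in triplicate, titrating peptide to exclude saturation. Subtract antigen-negative background and plot IFN-gamma as a fraction of unstripped controls.

If stripping fails, measure loss, which equals renewal at steady state. Pulse antigen-negative cells carrying the restricting DP with subsaturating peptide for two hours, wash and chase. Convert IFN-gamma to peptide equivalents and fit an approximate half-life, remembering that division contributes. Inducible expression works without knowing the peptide, but can add days of lag while protein accumulates.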